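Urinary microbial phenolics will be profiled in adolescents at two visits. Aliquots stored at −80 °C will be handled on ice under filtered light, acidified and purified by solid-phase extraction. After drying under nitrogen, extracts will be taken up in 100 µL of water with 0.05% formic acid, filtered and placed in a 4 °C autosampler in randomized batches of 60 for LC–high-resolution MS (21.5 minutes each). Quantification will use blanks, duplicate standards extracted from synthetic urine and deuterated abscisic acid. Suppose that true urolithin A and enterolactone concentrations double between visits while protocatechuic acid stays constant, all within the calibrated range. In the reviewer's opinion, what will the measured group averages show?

The step I'd look at hardest is redissolving the extract in acidified water, because urolithin A and enterolactone are much less water-soluble than protocatechuic acid and could remain on the tube or filter. Deuterated abscisic acid wouldn't track those losses well. However, a constant fractional loss preserves a doubling. Flattening it would require a solubility ceiling, and your extracted standards go through the same steps, so a working calibration across these concentrations argues against one.

You also have no hydrolysis step, and both compounds are excreted mainly as conjugates. Aglycone peaks therefore represent the free fraction and will understate total excretion. That would distort the comparison only if conjugation or deconjugation differed substantially between visits, which nothing here suggests.

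Finally, each batch takes about 21.5 hours, allowing some drift or settling in the autosampler. At 4 °C with randomized order, this should mostly add scatter rather than favour either visit.

I'd expect the measured averages to show roughly a doubling of urolithin A and enterolactone, with protocatechuic acid essentially unchanged. The fold changes will be more trustworthy than the absolute concentrations, which you should report as unconjugated compounds.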